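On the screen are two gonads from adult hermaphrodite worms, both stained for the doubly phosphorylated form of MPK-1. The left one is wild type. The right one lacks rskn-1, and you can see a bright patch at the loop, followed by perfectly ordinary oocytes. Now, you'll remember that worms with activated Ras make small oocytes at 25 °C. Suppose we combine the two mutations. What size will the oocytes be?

The usual reasoning adds brighter staining to activated Ras and predicts smaller still, but it ignores location. Ras-driven small oocytes are attributed to activation back in early pachytene. Removing rskn-1 actually restores them toward normal, and it makes the large oocytes of weak mpk-1 mutants larger. That is how reduced signaling behaves. So score each region separately, cross your mutant into both backgrounds, and let those oocytes tell you the direction. Do the same for lip-1, where labs still disagree over whether its loss turns germline signaling up or down.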